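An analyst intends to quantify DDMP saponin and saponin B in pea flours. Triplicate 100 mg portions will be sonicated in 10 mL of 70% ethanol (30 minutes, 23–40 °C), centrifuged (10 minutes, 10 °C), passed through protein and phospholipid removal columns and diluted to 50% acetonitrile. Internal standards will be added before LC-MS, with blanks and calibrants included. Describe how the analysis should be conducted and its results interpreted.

If your results were wrong despite good blanks and calibrants, I'd look before the internal standard addition, since those controls cannot see earlier changes. DDMP saponin can lose its DDMP group to become saponin B, distorting the ratio while preserving the molar total. However, substantial conversion generally needs more heat, longer exposure or unfavourable pH, and ethanol stabilises it. Thirty minutes in 70% ethanol, peaking at 40 °C, should convert little.

The cleanup columns could also retain saponins unnoticed. Large losses seem unlikely in such a strong solvent, and comparing one extract before and after cleanup, with standards added to both, will establish recovery.

I'd run the method as planned, keeping the bath at or below 40 °C and extracts cold and near neutral, and injecting promptly. Separate the compounds chromatographically (protonated ions near m/z 1069.6 and 943.5), so that in-source fragments aren't counted as saponin B. Reinject an early extract at the end to confirm stability. Calibrate each separately, or label DDMP results as saponin B equivalents if you lack its standard. Report both per gram of dry flour, with their molar sum. You can read them as the flours' contents, with a higher saponin B share most likely reflecting variety, processing or storage.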